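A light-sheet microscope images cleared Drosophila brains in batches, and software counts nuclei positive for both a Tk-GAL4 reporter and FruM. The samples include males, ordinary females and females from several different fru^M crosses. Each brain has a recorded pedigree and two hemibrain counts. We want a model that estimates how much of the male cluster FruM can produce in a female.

Mean count is approximately N × p, where N is neurons specified and p is detection probability. If N depended only on FruM-producing copies, one-copy females could be pooled. However, fru^M/fru^4-40 females reach the male number M, whereas fru^M/+ females average M − d, for unresolved reasons.

With a fraction w of fru^M/+ females, pooling gives p(M − wd), understating sufficiency. Therefore, fit one mean per complete genotype, measure d in a pilot, and test sufficiency over the fru^4-40 deficiency. Label from outside the locus, because the hypomorphic fru^FLP could alter N itself.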